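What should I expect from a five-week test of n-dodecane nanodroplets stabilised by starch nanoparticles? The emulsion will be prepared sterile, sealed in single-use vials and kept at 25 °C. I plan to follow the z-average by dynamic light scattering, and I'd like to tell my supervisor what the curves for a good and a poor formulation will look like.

Microbes feeding on the starch would be most people's concern, but sterile, sealed vials exclude them. I am less comfortable with asking one overall value to distinguish two populations. Samples can agree on average and still differ greatly at their extremes.

A poor formulation may give a rising curve, but it might also give much the same flat line as a good one. When this oil is stabilised by copolymer nanoparticles, the z-average can scarcely shift in a month even as a second droplet population appears. That behaviour is unexplained, and for starch it is only a possibility, but it could lead you to keep the wrong formulation.

Tell your supervisor that a flat curve would leave stability undecided. To decide it, put fresh and weekly samples through an analytical centrifuge, which resolves droplets by how fast they cream. A good formulation should give volume-weighted distributions that overlap within replicate scatter. A poor one should widen, shift upwards or develop a coarse population, and width may be the most sensitive sign. Plot that width against time, with the scattering polydispersity beside it.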